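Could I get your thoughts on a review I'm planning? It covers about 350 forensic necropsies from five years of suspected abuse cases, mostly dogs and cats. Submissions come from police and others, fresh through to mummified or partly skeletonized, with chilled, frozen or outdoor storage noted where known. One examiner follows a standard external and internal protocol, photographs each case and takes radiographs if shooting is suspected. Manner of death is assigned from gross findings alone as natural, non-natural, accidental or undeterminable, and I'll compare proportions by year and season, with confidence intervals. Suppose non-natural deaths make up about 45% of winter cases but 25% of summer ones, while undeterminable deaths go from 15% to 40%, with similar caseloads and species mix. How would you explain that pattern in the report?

Let's start with what a gross diagnosis responds to: lesions that are still visible. Bruising, neck haemorrhage and wound margins disappear with putrefaction, and maggots feed preferentially at wounds. Both act much faster in summer. Fractures and projectiles last, but we radiograph only when shooting is suspected, and decay can erase the wound that prompts that suspicion.

If abuse had no seasonality at all, we would therefore expect summer cases to slide from non-natural into undeterminable. Here non-natural falls 20 points while undeterminable rises 25, enough to absorb the whole difference. Dropping the undeterminable cases narrows the comparison to 53% versus 42%, but that only corrects it if decay obscures every manner of death equally.

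We can check by scoring decomposition from the photographs and comparing seasons among fresh, promptly chilled bodies. If the gap disappears there, preservation is the likely explanation, though that subset may be small.

In the report, we would say that manner of death was less often determinable in summer, most likely because of more advanced decomposition, and that the lower non-natural proportion does not establish a seasonal difference in abuse.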